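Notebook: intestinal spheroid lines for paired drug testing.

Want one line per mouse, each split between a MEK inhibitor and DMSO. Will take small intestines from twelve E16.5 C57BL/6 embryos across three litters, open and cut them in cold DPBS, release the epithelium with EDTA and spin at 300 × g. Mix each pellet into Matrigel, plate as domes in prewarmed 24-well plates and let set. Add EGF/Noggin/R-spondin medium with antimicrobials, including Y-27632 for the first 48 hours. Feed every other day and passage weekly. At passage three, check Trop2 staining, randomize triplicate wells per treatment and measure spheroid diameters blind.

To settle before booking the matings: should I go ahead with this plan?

Before booking animals, we should work out what will grow from this tissue and what its diameter will tell us.

At E16.5 the intestine has no mature crypts, so a protocol that depended on collecting them would struggle. Here we release the epithelium with EDTA and plate the whole pellet, which retains the fetal progenitors. These readily form hollow spheroids in EGF, Noggin and R-spondin, so the absence of added Wnt is not a strong concern. Each intestine is small, but early Y-27632 supports survival and three passages allow expansion, making one line per embryo realistic.

Could the spheres be something other than what we want? Stray mesenchyme does not normally form epithelial cysts and should dwindle with passage. Adult-type cultures can also look cystic, and fetal cultures can shift towards budding organoids, so shape alone would be weak evidence. Trop2 staining at passage three checks for the fetal-type state at the point when we use the lines. Any remaining differences between embryos or litters are shared by both halves of each pair.

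Diameter responds to cell number, cell flattening and fluid in the lumen. If MEK inhibition did nothing, treated and DMSO wells from the same line should have similar sizes. If they differ, we have a drug effect on spheroid size, which is the stated measurement, although it would not by itself identify proliferation as the cause. Y-27632 could alter wall tension, but it is withdrawn after the first 48 hours. EGF drives the pathway being inhibited, which gives the drug something to act on, and it is equal in both arms.

I would book the matings and go ahead as planned. I am fairly confident that this will give usable fetal spheroid lines and a fair paired comparison of size, with the main remaining risk being the ordinary loss of an occasional line during establishment.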